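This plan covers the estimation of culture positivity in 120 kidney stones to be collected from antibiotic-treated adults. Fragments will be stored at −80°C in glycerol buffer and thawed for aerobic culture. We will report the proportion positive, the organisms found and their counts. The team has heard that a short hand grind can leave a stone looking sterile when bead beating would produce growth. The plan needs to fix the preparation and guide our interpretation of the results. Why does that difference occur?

Rationale. Fifteen seconds of grinding misses about a quarter of the thawed stones that are positive after bead beating, whereas beating rarely misses a stone that is positive after grinding. The losses span yeast and both Gram-positive and Gram-negative bacteria.

Chance at low counts is likely to be part of the reason. A 10 µL sample of a suspension holding 100 colony-forming units (CFU) per mL contains just one on average, and can easily contain none. Yet grinding also misses some stones that give tens of thousands of CFU/mL after beating, which such chance cannot explain. Perhaps the beads dislodge organisms that a pestle leaves inside the stone, or perhaps some of the difference comes from the fragments themselves, such as one being heavier than another.

Preparation. Each fragment will go into a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline and receive one 15-second cycle. If we use a Bead Ruptor 24, we will verify the nominal 8,000 rpm setting and its unit beforehand, since that instrument usually takes speeds in m/s.

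Culture. Our chosen procedure is to hold the homogenate on ice for 10 minutes, pulse spin it, and plate 10 µL of supernatant each on 5% blood agar and MacConkey agar. Plates will spend 48–72 hours at 37°C in 5% carbon dioxide. All growth will be identified, however slight.

Controls. A buffer-only blank will pass through every stage. Growth in a blank will be traced before the associated stones are interpreted.

Analysis. Positivity will be the number of stones with growth divided by the number cultured. Counts will be colonies multiplied by 100, expressed as CFU per mL of supernatant. Species lists will be treated as minimum lists, because beating can miss part of a mixed culture.

We will base the estimate on beaten fragments and accept no briefly ground negative in their place.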